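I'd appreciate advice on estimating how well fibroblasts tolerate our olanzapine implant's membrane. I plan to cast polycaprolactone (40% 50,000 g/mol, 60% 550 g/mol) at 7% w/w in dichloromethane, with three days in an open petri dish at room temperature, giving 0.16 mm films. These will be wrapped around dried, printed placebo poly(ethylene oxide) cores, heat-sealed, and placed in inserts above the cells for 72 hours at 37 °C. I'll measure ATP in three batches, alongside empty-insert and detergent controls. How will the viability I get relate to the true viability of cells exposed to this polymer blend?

If your result were wrong despite good controls, the cause would probably be something that arrives with the device, since neither empty inserts nor detergent go through fabrication. The first candidate is residual dichloromethane, which could kill cells and get the polymer blamed. It would have to survive drying in quantity, though. Polycaprolactone is far above its glass transition at room temperature, and the short chains make it more permeable still. Even with a conservative, rough diffusion coefficient of 10⁻⁹ cm²/s, a 0.16 mm film loses solvent on a timescale of about a day, and this blend should be considerably faster. Three open days, followed by heat sealing, should leave too little to matter. Do use a glass dish, because dichloromethane attacks polystyrene.

The second candidate is the core. Poly(ethylene oxide) will swell and could escape through a weak seal. However, it is well tolerated and contributes little osmotic pressure at high molecular weight, so it would take a gross leak that thickened the medium or soaked up much of it to distort ATP. You would probably see that on inspecting the wells.

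The 550 g/mol fraction may also leach, and it makes up most of the film. Any resulting harm would be a real property of your blend, however, and the inserts let dissolved material reach the cells. You would be measuring what you set out to measure.

I would expect your viability, normalised to empty inserts, to match the true value for this exposure within ordinary assay variation, with no important bias from the solvent. Remove the inserts before adding the ATP reagent, and report the film area per volume of medium. The figure will describe 72 hours of exposure to what the membrane releases, and a clear reduction should be taken seriously, with the short chains as the first suspect.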